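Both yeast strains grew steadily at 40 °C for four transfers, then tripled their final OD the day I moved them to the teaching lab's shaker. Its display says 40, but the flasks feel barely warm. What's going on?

The teaching lab's shaker is almost certainly running cooler than it says. A flask at 40 °C should feel distinctly warm, and that is so near yeast's upper limit that a drop of a few degrees can easily triple the yield. Adaptation wouldn't appear in both strains on the very day you moved them.

Put a trusted thermometer in a flask holding your usual volume of water, shake it in the same position for an hour with the lid closed, and read it straight away. Then act on what you find:

1. If it's low, check that heating is switched on, the fan runs and the display shows the actual temperature rather than the setpoint. If those are fine, it needs calibration or repair, so go back to the original shaker.
2. If it's at 40 °C, log it overnight, since a timer or frequent opening could be cooling it.
3. If it holds 40 °C throughout, measure the old shaker, which may run hot. If they match, compare speed and orbit, since better aeration can also raise yield.

Leave this transfer out of your 40 °C data. If you're selecting for heat tolerance, restart from transfer four if you saved it. Otherwise, return the current cultures to a verified 40 °C and note the lapse, as one cooler passage is unlikely to undo much. It may hide a strain difference for a day or two, perhaps through enzymes and lipids made while cool, so keep passaging until the ODs settle again before comparing.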